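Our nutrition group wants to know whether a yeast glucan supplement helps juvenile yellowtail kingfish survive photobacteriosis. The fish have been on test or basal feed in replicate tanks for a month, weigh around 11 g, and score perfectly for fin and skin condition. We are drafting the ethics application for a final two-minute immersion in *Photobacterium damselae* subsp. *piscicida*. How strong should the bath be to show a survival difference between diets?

Bath strength alone is unlikely to get you there. Sound skin and mucus appear to keep this organism out, and even 10⁷ CFU/mL may kill too few basal-diet fish for any benefit to show. Deaths become dose-dependent once there is a small wound.

Apply for permission to anesthetize each fish and make a single 1–2 mm scalpel cut on its tail just before the two-minute dip. Whoever cuts should not know the diet. Support for this is limited to one isolate, so try it three weeks early on spare basal-diet fish. Run tenfold steps from 10⁴ to 10⁷ CFU/mL, with about 20 cut fish per step over two tanks, plus uncut comparisons. Aim for 60–80% mortality, counting fish euthanized as moribund, and confirm the cause by kidney culture and PCR.

Mark the diet groups early enough to heal, then mix them evenly after challenge, since spread to uninjured tankmates is rare. Add cut fish dipped in sterile seawater, some mixed in and some on separate water, to distinguish transmission from handling losses.

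Shared tanks mean shared feed, so you will be testing prior supplementation. Also, any benefit that works through skin mucus could be missed.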